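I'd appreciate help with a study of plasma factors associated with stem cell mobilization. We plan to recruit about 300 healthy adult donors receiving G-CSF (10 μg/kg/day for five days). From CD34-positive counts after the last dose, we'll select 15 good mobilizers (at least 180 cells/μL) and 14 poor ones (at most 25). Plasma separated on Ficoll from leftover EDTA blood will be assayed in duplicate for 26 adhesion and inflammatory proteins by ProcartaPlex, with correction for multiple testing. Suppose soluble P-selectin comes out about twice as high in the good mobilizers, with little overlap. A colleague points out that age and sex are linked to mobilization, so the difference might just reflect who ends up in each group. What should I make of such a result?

Soluble P-selectin is shed by platelets and endothelium, and among healthy adults it varies only modestly with age and sex, roughly by tens of percent at most. To explain your result, those factors would need to shift it about twofold and also divide your groups almost completely. Even if the good mobilizers are mostly younger men, that effect is too small to produce the separation you describe.

Provided it survives your multiple-testing correction, I would take this as a real association between higher soluble P-selectin and good mobilization. Report age and sex for each group, and expect adjustment to leave most of the difference intact. Whether P-selectin contributes to mobilization or accompanies a strong G-CSF response is a separate question.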